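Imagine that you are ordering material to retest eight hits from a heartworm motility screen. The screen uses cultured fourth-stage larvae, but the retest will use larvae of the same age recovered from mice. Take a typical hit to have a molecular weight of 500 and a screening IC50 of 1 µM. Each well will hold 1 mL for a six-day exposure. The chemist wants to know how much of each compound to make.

Most people would budget for a series ending near 10 µM, which takes five micrograms for the top well. That may never reach the curve. Mouse-reared larvae are over a hundredfold less sensitive to moxidectin than cultured ones, and they keep moving at ten times the cultured IC50 of levamisole. Your hits could shift more, less or hardly at all, so pay for finding out.

For each hit, run a few age-matched larvae from both sources for six days in vehicle and at 1, 10, 100 and 300 µM, wherever it dissolves. Those doses total 411 nanomoles, about 0.2 mg. Two sources in duplicate need about 0.8 mg.

Then centre the full series where half the mouse-reared larvae stop, or report the IC50 as above the top usable dose. Allowing six triplicate doses averaging 150 µM adds about 1.4 mg. Weak paralysis alone won't justify dropping a hit, since such a drug can still work in an animal.

With handling losses, ask for 3 mg of each, and more if you replace the medium.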